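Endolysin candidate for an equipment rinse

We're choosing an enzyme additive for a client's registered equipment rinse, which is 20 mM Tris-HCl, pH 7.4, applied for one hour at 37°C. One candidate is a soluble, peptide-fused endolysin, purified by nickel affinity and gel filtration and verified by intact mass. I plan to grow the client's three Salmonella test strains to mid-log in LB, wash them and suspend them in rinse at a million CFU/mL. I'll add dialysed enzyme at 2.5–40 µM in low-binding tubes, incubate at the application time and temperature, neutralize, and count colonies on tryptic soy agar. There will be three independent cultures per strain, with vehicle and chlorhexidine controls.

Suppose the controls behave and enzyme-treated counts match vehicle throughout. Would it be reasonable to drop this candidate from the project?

Colony counts tell us how many cells or clumps can still grow after treatment, so we need to ask whether a useful enzyme could leave that number unchanged. An endolysin must cross Salmonella's outer membrane to reach the wall, and the fused peptide is presumably there to get it through. If that fails, we expect exactly the flat result described.

Could the setup suppress real activity? Salts and divalent cations from LB could stabilise the outer membrane, but the cells are washed. Dilute Tris tends to loosen that membrane, and its low osmotic strength favours bursting once the wall is cut. Mid-log cells in suspension are also generally easier targets than starved or attached cells on equipment. Loss to plastic is unlikely to matter at micromolar concentrations in low-binding tubes, and even the lowest dose supplies roughly a billion molecules per cell.

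Could killing happen without our seeing it? Breaking up clumps might offset some deaths, but it would hardly cancel them across a sixteenfold dose range and three strains. Incomplete neutralisation would exaggerate killing, as would toxic carryover from purification, so neither explains unchanged counts. Injured cells might recover on tryptic soy agar, but cells that recover are survivors from the client's point of view. Healthy vehicle counts and a chlorhexidine kill show that we have room to see a drop.

The remaining doubt is the protein itself, since intact mass confirms identity without proving activity. Solubility and gel filtration argue against gross misfolding. A test on permeabilised cells could separate an inactive enzyme from one that cannot get in, and another pH or added EDTA might reveal activity. However, the registered rinse fixes the conditions, and we have matched its buffer, time and temperature, so those answers would be unlikely to change our choice.

I would go ahead as planned and drop the candidate if counts match vehicle. I am quite confident that the risk of discarding an enzyme useful in this particular rinse is small.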